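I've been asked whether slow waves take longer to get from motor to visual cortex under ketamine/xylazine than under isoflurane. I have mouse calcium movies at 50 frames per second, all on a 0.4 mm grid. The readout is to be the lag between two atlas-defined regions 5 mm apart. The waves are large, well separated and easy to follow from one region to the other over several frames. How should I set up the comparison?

I should measure the lags on the existing grid and compare them in the ordinary way.

Pixel spacing would worry me if I were ranking local speeds. Those come from arrival-time gradients between neighboring pixels, and in anesthetized mouse cortex a coarser grid can reverse which anesthetic looks faster. Here, though, I am timing clearly identified waves at two fixed, distant sites. They stay 5 mm apart whatever the pixel size, and no local gradient enters the answer. Reanalysis at a series of spacings isn't needed.

I'll begin by registering every movie to the atlas and placing the same two regions in each mouse. Then I'll average the fluorescence within each region, detrend the traces, filter them at 0.1–5 Hz and z-score them, keeping the settings the same for both anesthetics.

Next I'll mark arrivals where the Hilbert phase crosses −π/2 upward. I'll pair the motor and visual arrivals belonging to each wave, confirming the pairing against the movie. The rule for waves that reach only one region gets fixed before I look at group results, and I'll record how many it excludes.

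For every pair, the lag is the visual arrival time minus the motor arrival time. I'll keep the sign so that waves running backward can be summarized separately. Frames are 20 ms apart, so lags lasting several frames are resolved.

Then I'll take each mouse's median lag for front-to-back waves and estimate the difference between anesthetics with a confidence interval. The mouse is the unit of replication, since waves from one animal aren't independent. I'll list the doses alongside the result.

If the lag is reliably longer under ketamine/xylazine, I'll conclude that waves take longer between these regions under that regimen. I'm going ahead at 0.4 mm and reporting the delay in milliseconds.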